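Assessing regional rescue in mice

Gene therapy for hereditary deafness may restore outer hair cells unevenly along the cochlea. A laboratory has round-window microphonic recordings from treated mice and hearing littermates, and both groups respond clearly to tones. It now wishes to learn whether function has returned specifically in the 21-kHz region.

The usual approach suppresses a probe with an adjacent tone, but this isolates currents that largely cancel. At 4 kHz in chinchillas, the resulting signal lies about 18 dB beneath the total microphonic (CM), notwithstanding spectral ripples. An octave-higher suppressor samples nearly synchronous currents at its own place, narrowing the gap to about 8 dB. Accordingly, suppress at 21 kHz, probe at 10 kHz, and attribute the complex probe-frequency difference, CM(probe) − CM(probe + suppressor), to the 21-kHz region. Because transfer to mice is unproven, first establish signal sizes in hearing littermates.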